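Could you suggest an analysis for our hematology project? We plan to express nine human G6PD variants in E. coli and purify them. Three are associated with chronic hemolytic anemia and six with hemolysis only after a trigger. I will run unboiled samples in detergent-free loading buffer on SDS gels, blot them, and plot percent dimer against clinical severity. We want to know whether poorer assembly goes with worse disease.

That plot could rank your worst enzymes as the best assembled. Under these partially native conditions, roughly 70% of wild type is monomer, whereas some Class I variants collect in a slow dimer band and have little activity.

Labs have had mixed results with this, so begin with wild type and one well-characterized Class I protein, assaying both. Incubate 850 nM enzyme for 30 minutes at 23 °C in 50 mM Tris (pH 7.4) and 150 mM NaCl. Mix with SDS-free, reductant-free Laemmli buffer, run at once without heating, and blot. Do this at least three times, measuring the monomer and each of the three bands around 116 kDa on its own.

Should the severe control repeatedly show more of the slowest band and less monomer, treat that profile in the other variants as a possible defect to confirm enzymatically. Should it fail, assess assembly by tetramer loss on size exclusion.

Expect most of your milder variants to resemble wild type on the blot. Make your main figure clinical severity against activity and thermostability for all nine.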